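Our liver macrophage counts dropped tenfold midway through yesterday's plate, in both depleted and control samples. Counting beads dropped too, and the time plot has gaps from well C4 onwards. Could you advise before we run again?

This looks like a partial clog or air in the fluidics starting at C4, since beads fell along with cells and acquisition was interrupted.

1. A clog is likeliest with liver. Clean the probe, run cleaning solution then water, and filter samples through 40 µm mesh just before loading. Adding 2 mM EDTA and diluting helps.
2. Air could have entered through low sheath or dry wells. Refill, purge and leave spare volume in each well.
3. If tubes run smoothly but plates don't, have the sampler's alignment and seals checked.

Before loading samples, confirm a steady event rate with beads alone. Yesterday's wells before C4 should be usable, but rerun the rest if possible, as bead correction is unreliable with interrupted flow. Next time, interleave groups and add washes between rows.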